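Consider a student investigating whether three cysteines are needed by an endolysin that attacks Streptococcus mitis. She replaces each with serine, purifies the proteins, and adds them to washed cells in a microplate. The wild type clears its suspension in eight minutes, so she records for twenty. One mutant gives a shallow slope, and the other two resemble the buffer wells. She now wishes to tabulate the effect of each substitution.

These data cannot show that either flat mutant is inactive. Lysis often follows a sigmoid, with a quiet period preceding a rapid fall. Mutation can extend that period beyond an hour while leaving eventual killing close to normal. A run timed to the wild type then samples only the mutant's lag. The experiment should be repeated as follows.

1. Allow at least three hours, and extend the run if curves have not leveled off. This choice matters most. Shorten it only after seeing the slowest variant finish.

2. Adjust cells to about OD 0.6 and use equal enzyme concentrations, since dose affects lag. Read each minute, or faster at first to capture the wild type, and shake briefly every five minutes.

3. Include enzyme-free cells in every buffer. For a cysteine-dependent enzyme, add parallel wells containing 10 mM dithiothreitol. Rescue does not prove prior oxidation, because reductant in the reaction can affect even a pre-reduced enzyme's lag.

4. Correct for control decay and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. Here A1 and A2 denote the upper and lower plateaus, t0 the midpoint, and τ the width.

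5. Tabulate lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ), separately beside the wild-type values. For an immediate decline, mark the lag unresolved and measure the steepest slope directly. Disregard fits to incomplete curves, and describe flat ones as showing no lysis at the stated dose and duration.

6. Examine the raw traces, since correction can introduce apparent differences in final OD.

7. Count survivors against time-matched controls at about one and three hours. The early count exposes a delay, and the late count shows whether killing catches up.

Not all endolysins show long lags, and their mechanism is unproven. The three-hour allowance rests on narrow evidence, so the student's own completed curves should guide later runs.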